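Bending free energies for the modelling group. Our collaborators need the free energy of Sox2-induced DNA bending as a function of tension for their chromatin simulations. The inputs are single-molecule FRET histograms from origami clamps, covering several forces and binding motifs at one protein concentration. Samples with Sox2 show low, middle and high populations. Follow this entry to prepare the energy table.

Protein and origami together can produce mid-range FRET unrelated to bending. Counting it would bias the energies.

1. Record each labelled motif with Sox2 but without origami, under matched conditions, because protein-free blanks miss this background.
2. Compare all clamps, including zero force, since background should persist throughout.
3. If the middle population is origami-only and steady, fix its fitted area so it cannot absorb signal. Otherwise, investigate before exporting anything.
4. Export the apparent ΔG = −RT ln(A_bent/A_unbent). Give the fixed component no energy, because it represents no bending state.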